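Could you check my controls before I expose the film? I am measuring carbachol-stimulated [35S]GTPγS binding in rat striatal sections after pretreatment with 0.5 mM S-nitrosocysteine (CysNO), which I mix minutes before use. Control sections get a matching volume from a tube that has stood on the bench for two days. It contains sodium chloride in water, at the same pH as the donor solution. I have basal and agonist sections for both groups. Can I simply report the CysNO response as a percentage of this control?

Yes, you can. An old control tube is a concern when it contains decayed donor, because CysNO left in light and air can nearly abolish receptor-stimulated binding in brain sections, probably through its breakdown products. Such a stock needs testing as a separate treatment. Your tube holds only salt water, so it has no donor to break down, and your CysNO is fresh.

Go ahead and calculate 100 × (CysNO agonist − CysNO basal) / (control agonist − control basal). Keep the two basal values separate, since fresh donor can raise basal binding.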